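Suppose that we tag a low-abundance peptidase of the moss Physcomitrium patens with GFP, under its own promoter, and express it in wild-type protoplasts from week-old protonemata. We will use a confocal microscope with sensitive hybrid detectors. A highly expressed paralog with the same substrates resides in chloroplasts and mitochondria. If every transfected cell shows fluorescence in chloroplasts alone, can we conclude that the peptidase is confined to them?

Begin with what else the cells contain. The claim is one of absence, and it concerns the minor member of a redundant pair, examined only while the major member is present. Such a protein can escape detection in a compartment where it becomes visible once its relative is removed. Nobody knows why, and greater imaging sensitivity need not reveal it. This behaviour is known from one Arabidopsis pair, so in moss it is a suspicion to be tested.

The untagged paralog is the major member here, and its mitochondrial residence tells us where to look. Any error would shorten the peptidase's list of locations, and might suggest that the two genes had divided their duties when they still share them. Agreement among cells is no protection, because all have the same genotype.

We can conclude only that the fusion is detectable in wild-type chloroplasts. To go further, obtain a verified paralog knockout and transfect it alongside wild type with the unchanged native-promoter construct. As a second test, express a strong-promoter fusion in wild type. Match the settings between genotypes, set thresholds from cells of each that carry only mitochondrial dye, and use tagged paralog as the positive control. If both tests reveal mitochondrial signal, add that location, stating the conditions under which it appeared.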